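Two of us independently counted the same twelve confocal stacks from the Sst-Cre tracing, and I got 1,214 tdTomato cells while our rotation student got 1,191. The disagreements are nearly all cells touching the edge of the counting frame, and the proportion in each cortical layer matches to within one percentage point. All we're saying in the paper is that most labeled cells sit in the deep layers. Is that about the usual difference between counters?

Yes, that is normal, and in fact very good agreement. You differ by 23 cells out of about 1,200, or just under 2%, and differences of 5 to 10% between people counting by hand are commonly accepted. More to the point, your claim rests on the distribution across layers, which matches to within one percentage point. There is no need to recount or bring in a third person.

Cells touching the frame are the usual place for two careful counters to disagree, because each makes a slightly different call about what is inside. For future counts, agree that cells touching the top and right edges are included and those touching the bottom and left edges are excluded. That should remove most of the difference, but it isn't worth redoing these stacks for it.

For the paper, use either one person's counts throughout or the mean of the two, and say which. The methods could read, "Two observers independently counted the same twelve confocal stacks. Total counts differed by 1.9%, and the proportion of cells in each layer agreed to within one percentage point." Keep both sets of counts with the source data, and go ahead with the figure.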